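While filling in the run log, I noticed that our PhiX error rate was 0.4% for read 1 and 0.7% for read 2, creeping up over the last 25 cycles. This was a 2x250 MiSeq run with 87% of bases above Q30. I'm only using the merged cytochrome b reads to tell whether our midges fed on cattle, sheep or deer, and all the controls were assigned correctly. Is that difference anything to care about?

No, that's normal for a 2x250 MiSeq run. Read 2 usually has a higher error rate, and errors rise in the last cycles as signal fades and molecules within each cluster fall out of step. Your 87% above Q30 is comfortably over Illumina's 75% specification for 2x250 v2 chemistry.

It won't affect your host calls. Merging uses the better-supported base where the read ends overlap, and cattle, sheep and deer differ at cytochrome b by roughly 10% or more, far beyond those error rates. Your correctly assigned controls back that up.

Log both values with "expected read 2 increase, controls correct, run accepted" and carry on with your usual settings.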